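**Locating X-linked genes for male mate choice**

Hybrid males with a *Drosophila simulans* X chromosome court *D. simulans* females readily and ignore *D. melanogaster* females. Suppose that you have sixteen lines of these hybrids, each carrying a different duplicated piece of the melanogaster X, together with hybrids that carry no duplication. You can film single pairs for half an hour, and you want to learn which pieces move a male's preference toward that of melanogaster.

A quick screen with females of the two pure species could wrongly suggest that no piece matters. Rejection of melanogaster females probably rests on several redundant cues, so a segment can change preference while courtship of those females stays at zero. F1 hybrid females are a more sensitive target because they carry the melanogaster pheromone 7,11-heptacosadiene but are rejected less strongly.

Breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males. Pilot all three female types with duplication-free hybrids and a few lines. F1 females should be courted sometimes but clearly disfavored, and hybrids with a whole melanogaster X should prefer them to simulans females. If pure melanogaster females already draw appreciable courtship, no substitute is needed.

Next, divide each line's males equally between F1 and simulans females. Score a male as courting if he courts in at least three of the 30 minutes. In a panel this size, about 80 males per target per line gives roughly 80% power for a preference of 25 to 30 percentage points. For each line, calculate:

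D = fraction courting F1 females − fraction courting simulans females.

Compare the two targets with Fisher's exact test, apply Holm correction across lines, and look for positive D. The other duplication lines are your reference. Carriers may court simulans females less than half as often as duplication-free males do, possibly because of eye markers or the duplications themselves, so even ordinary lines can look shifted against that control.

Check each hit with simulans females perfumed with the pheromone or with solvent alone. More courtship of the pheromone-treated females supports a changed response to that cue. This check matters because the design has little evidence behind it, and overlapping segments may not reproduce an effect. Finally, duplications miss recessive donor alleles, so a negative line does not exclude its region.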